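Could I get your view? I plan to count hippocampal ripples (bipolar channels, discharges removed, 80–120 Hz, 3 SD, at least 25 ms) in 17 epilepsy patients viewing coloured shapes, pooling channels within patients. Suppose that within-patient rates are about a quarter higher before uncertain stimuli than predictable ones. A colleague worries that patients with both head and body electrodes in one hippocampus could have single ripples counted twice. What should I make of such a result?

A bipolar channel mostly sees tissue near its two contacts, and many ripples are local, but some span enough of the hippocampus to appear in both head and body. Pooling would count those twice, which is what bothered me. Still, your comparison is within patients, with the same channels in both conditions. If, say, a fifth of ripples were duplicated, true rates of 20 and 25 per minute would become 24 and 30. The increase is still a quarter.

Could duplication create the difference by itself? The duplicated share would have to rise sharply with uncertainty, for example from a fifth to a half. It would need to rise even further if only some patients have both electrodes, and I see no reason to expect that. With patients as the statistical unit, duplicates don't inflate your sample size either.

So I withdraw the worry. Provided the increase is consistent across your 17 patients, I would report that hippocampal ripples occur about 25% more often before uncertain stimuli than before predictable ones.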